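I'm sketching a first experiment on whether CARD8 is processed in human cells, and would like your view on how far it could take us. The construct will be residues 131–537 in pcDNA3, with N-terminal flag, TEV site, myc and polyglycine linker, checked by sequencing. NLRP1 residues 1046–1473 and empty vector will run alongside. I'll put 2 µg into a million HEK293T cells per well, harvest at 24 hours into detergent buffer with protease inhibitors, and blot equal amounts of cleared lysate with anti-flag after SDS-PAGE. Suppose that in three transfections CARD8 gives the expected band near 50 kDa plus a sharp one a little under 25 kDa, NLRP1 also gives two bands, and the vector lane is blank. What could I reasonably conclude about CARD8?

The sizes are informative here. Your 407 residues plus tags should run near 50 kDa, and the smaller band must retain the N-terminal flag. Allowing roughly 4 kDa for the tags, it contains about 165 to 185 residues of CARD8, placing its end around residue 300. That falls in the FIIND domain and fits the autocleavage site between Phe296 and Ser297. The blank vector lane excludes an ordinary anti-flag background band.

Could overexpressing a truncated, tagged protein create the fragment? The vector lane cannot control for that, and NLRP1 shares the same expression conditions. However, nonspecific degradation would have to produce one sharp, reproducible product ending at just this position, along with a similarly simple pattern in a related protein. Specific cleavage is much more likely. The TEV site is no explanation either, since these cells lack TEV protease and a cut there would release only a tiny flag peptide.

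Cleavage after lysis is also possible, particularly as inhibitors need not stop autoproteolysis, but brief handling on ice offers little opportunity compared with 24 hours in the cell. It might shift the band ratio, as could unequal extraction or transfer, so I would treat that ratio as approximate.

You could reasonably conclude that CARD8 residues 131–537 undergo partial, site-specific processing when expressed in human cells, near residue 300, and that the first 130 residues are unnecessary for it. That is a sound first result, although the blot alone would not establish self-cleavage or the extent of endogenous processing. Next I would test S297A, look for the complementary C-terminal fragment of roughly 27 to 30 kDa, and probe for endogenous CARD8.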